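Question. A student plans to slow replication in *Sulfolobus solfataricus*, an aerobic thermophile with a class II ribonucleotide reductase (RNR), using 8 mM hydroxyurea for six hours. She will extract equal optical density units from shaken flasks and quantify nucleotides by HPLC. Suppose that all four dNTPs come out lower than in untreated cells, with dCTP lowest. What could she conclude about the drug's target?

Model answer. The design uses a standing amount, averaged over a stressed population, to judge a rate of production. Such an amount reflects spending as well as income, and its average drops whenever members that hold nothing remain in the count.

This exposure can kill a third or more of the cells, which lose nucleotides but still contribute optical density. The survivors could be rich in dNTPs, since their replication slows while their RNR is probably spared. Her readings would understate their pools, so she cannot identify RNR as the target.

A block downstream of synthesis can make dNTPs accumulate. In this organism, dATP, dGTP and dTTP tend to increase two- to threefold against total NTPs, whereas dCTP declines up to twofold, possibly by deamination. Laboratories obtain differing patterns, so she must check her own.

She should measure all four NTPs and count intact cells. If the two track each other, she should divide each treated dNTP/ΣNTP ratio by its untreated counterpart. If not, she should compare amounts per intact cell. Increases in most dNTPs would argue against general starvation, and a modest fall in dCTP alone would not establish RNR inhibition.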